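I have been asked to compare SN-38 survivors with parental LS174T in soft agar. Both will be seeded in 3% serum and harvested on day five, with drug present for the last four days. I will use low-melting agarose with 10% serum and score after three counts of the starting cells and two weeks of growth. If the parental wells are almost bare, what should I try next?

I notice that the recipe is generous only from the moment of plating. Cells can settle into a state during holding that persists through the next stage. Protein-producing yeast kept longer in slow continuous culture can survive less well after a shift to near-zero growth, though nobody knows why.

My holding stage is five days in reduced serum. Bare wells could thus be a real response, and I might either discard a working assay or decide that SN-38 creates an ability the parents lack.

In LS174T, that preculture in 3% nearly abolishes colonies, even with 10% throughout the agar. So before changing the gel, I will repeat the matched pair alongside vehicle and drug arms kept in 10% from seeding. All four will be harvested identically and plated at 5,000 viable cells per well, in triplicate.

I will read the full-serum parental wells first. If they grow while viable low-serum parents do not, the assay works, and survivors that beat only the latter may simply have retained their ability. If neither grows, I will check viability, the gel and my stock's competence.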